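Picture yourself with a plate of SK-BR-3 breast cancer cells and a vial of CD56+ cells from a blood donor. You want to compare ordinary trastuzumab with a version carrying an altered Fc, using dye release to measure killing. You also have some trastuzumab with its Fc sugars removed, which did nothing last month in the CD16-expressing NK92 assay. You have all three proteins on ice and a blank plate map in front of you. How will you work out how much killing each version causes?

Most of you would call the sugar-free antibody zero. But you have changed effectors. Primary cells respond to trastuzumab at around a nanogram per milliliter, whereas NK92 cells need tens to hundreds. Weaken the antibody 200-fold and its activity can slip beyond the cell line's tested range while remaining visible with your donor. Expect it to start killing about where the parent levels off, and to reach roughly 40% of the parent's lysis by a microgram per milliliter.

So titrate all three, tenfold from 0.0001 to 1,000 nanograms per milliliter. Subtract spontaneous release from each reading, divide by maximum minus spontaneous release, and multiply by 100. Then subtract your real zero, the lysis caused by effectors without antibody. Fit four-parameter logistic curves and compare EC50s and maxima within each donor. For a curve without a plateau, give top-dose lysis and the shift at equal lysis.

Why does any activity survive? Many weak Fc contacts may add up, but that is unproven. Half a percent of glycosylated contaminant could look similar, so check purity.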